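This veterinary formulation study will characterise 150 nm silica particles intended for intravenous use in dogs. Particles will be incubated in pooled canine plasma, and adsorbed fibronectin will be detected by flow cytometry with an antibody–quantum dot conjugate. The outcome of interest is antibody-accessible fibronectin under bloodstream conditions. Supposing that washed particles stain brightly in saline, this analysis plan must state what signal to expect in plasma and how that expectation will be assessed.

The plasma signal may be far lower, so bright staining in saline will not be accepted as the outcome. In 50% human serum or plasma, such conjugates give about 5–20% of their buffer signal for corona IgG on silica and polystyrene, and for transferrin adsorbed on polystyrene. Removing the free target does not prevent this. Canine fibronectin lies outside those cases, so the study will measure its own ratio.

The primary comparison will be between probe titrations in buffered saline and in 50% fibronectin-depleted canine plasma. Both will be incubated for one hour at 37 °C with agitation and acquired unwashed. Each probe dose will have a particle-free blank in the same medium.

Scatter thresholds will exclude unbound conjugate. Particle concentration will be raised during setup until side scatter exceeds background, using the 1 mg/mL starting point for 100 nm silica as a guide. Because an event represents many particles together, the chosen concentration will apply to all samples and will be restored after any wash.

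The retained fraction will be calculated as follows.

Retained fraction = blank-corrected plateau in plasma ÷ blank-corrected plateau in saline.

A fraction below one by more than replicate variation will trigger two further samples.

1. Particles will spend an hour in depleted plasma before being washed and labelled in saline. A reduction will point to epitope loss or persistent coverage.
2. Particles will be labelled in saline, washed and acquired in depleted plasma. A reduction will point to optical interference or detachment of the probe.

If neither is reduced, the conclusion will be that plasma hinders binding, through an action on either the particles or the conjugate.

Any claim about uptake by canine cells will rest on a separate uptake assay. If the plateaus agree, the saline value will stand. If they differ, both will be reported as binding of this conjugate in the named medium, with the plasma value as the primary outcome.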